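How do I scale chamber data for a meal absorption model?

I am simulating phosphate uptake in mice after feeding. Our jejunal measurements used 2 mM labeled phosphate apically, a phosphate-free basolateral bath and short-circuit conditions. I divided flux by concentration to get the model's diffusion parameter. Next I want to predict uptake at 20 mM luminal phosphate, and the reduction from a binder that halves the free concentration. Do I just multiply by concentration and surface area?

Your parameter comes from absorptive flux alone at 2 mM, where carriers may still supply much of the total. NaPi-IIb is sparse in jejunum and saturated at that level, but diffusion can be smaller still. Scaling to 20 mM multiplies a nearly constant carrier contribution by ten, exaggerating both uptake and the binder's benefit.

The main fix is to repeat the experiment in matched tissue with both gradient and tracer swapped. Call the original flux Jab and the reversed one Jba. Under short circuit, passive transport makes them equal. If Jab is higher, use P ≈ Jba/C, with C at 2 mM, and Vmax ≈ Jab − Jba. Your present parameter would be too large by Jab/Jba. Until you know, label it apparent total permeability.

Next, model Jab = Vmax·C/(Km + C) + P·C, taking Km as roughly 0.05 mM. Evaluate it at 20 and 10 mM before applying area.

Test each term separately in pH 6 Ringer, which limits calcium phosphate precipitation, and match the pH across runs you compare. Start near 0.1 mM for active transport and 70 mM for passive transport. The routes cross near Vmax/P if that is well above Km, and you need about nine times that concentration to push the active share under 10%. Check there that the confidence interval for Jab/Jba lies close around one.

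For an independent P, record dilution potentials with low-NaCl followed by high-phosphate solution, first on one face and then on the other. Subtract liquid junction potentials, apply the Goldman–Hodgkin–Katz equation for permeability ratios, and scale them using tissue resistance. Include ileum as a positive control, since it should outpace jejunum at 0.1 mM.

Don't borrow an active fraction, because the evidence is narrow. Remeasure for other segments, species or pH values. Jba overstates junctional flux if there is secretion or edge damage, and only inhibition or knockout identifies the carrier. Finally, 70 mM exceeds the usual luminal 6–35 mM and can introduce osmotic and electrical gradients, so its passive share does not describe a fed mouse.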